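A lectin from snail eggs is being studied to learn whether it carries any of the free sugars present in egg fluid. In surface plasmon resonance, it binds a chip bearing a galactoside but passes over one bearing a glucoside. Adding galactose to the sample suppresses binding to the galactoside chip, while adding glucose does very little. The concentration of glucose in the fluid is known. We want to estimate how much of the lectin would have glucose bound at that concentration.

Ordinarily one converts weak inhibition into weak affinity, but this assumes that there is only one kind of site. Consider two independent kinds: A holds the tethered reporter R, and B buries a free sugar's anomeric hydroxyl.

An anomeric tether prevents entry into B, so the chip responds only to A. For simple competition by sugar S,

IC50 = Kd(S at A) × (1 + [R]/Kd(R at A)).

Dividing glucose's IC50 by galactose's cancels the reporter term, leaving their Kd ratio at A. Site B appears in neither measurement. Glucose could thus bind B as tightly as galactose binds A without altering the data.

We need a signal to which either site can contribute, such as heat. Titrate each free sugar into about 50 µM lectin in an isothermal titration calorimeter, using twenty 2 µL injections at 20–50 mM in matched buffer. Subtract dilution heats and fit Kd, repeating flat runs at another temperature. An IC50 ratio far exceeding the measured Kd ratio suggests that B exists.

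The required occupancy is then [glucose]/(Kd + [glucose]) for an independent site. Binding alone does not establish glucose as a natural ligand.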